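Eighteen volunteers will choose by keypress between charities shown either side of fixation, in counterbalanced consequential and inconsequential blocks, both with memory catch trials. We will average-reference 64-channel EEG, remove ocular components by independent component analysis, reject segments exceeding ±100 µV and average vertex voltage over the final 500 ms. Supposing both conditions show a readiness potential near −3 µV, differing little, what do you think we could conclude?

The comparison assumes that whatever else contributes to vertex voltage is small or shared between conditions. Eye movements deserve attention because people may inspect the charities more when the choice matters, and neither component removal nor a ±100 µV threshold guarantees freedom from microvolt residues. However, looking left and right produces opposite voltages at the sides of the head and almost none at the midline or in a symmetric average reference. Blinks and vertical movements cancel less well, but are usually removed effectively. To manufacture the result, residue would have to supply about 3 µV at the vertex, consistently timed to the keypress. A rough expectation is a few tenths of a microvolt, and a residue that large should be obvious at frontal electrodes.

Decision time may also differ. Slower consequential choices could place the baseline and stimulus-evoked activity differently relative to the response, so these would not cancel exactly. This could shift a small amplitude difference, but counterfeiting an entire readiness potential at just the size seen in the other condition would take a coincidence. A common prestimulus baseline, comparison at matched response times and a central scalp distribution would address it.

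Finally, the conditions might look alike because volunteers treated them alike. The shared memory trials encourage attention in both, but do not establish that the stakes mattered. Real donations make this a reasonable manipulation, and response times and consistency with charity preferences can confirm it.

The supported conclusion is that a readiness potential of ordinary size precedes both consequential and inconsequential choices, with no sign that meaningful stakes abolish it in this task. Exact equality would not follow: if paired differences have a standard deviation of roughly 2 µV, eighteen volunteers give a 95% interval of about ±1 µV, enough to exclude disappearance but not a modest reduction. Nor would the result show that the brain decides before awareness, which was not measured.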